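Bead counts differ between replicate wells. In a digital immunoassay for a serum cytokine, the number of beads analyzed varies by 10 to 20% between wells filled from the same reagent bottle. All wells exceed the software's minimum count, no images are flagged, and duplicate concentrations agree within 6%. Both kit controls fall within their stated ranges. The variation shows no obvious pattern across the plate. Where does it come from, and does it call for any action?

This is normal variation, and it needs no corrective action. A 10 to 20% spread in beads analyzed is ordinary for a digital immunoassay, and with adequate counts, clean images, passing controls and duplicates within 6%, the results can be reported.

Only a fraction of the beads added to a well end up being analyzed. Slightly different numbers are dispensed as the suspension settles, some are lost at each magnetic wash, and the rest resuspend and load into the array with varying efficiency. The software then excludes any that it cannot identify confidently. These small differences accumulate even when every well is filled from the same bottle.

They barely affect concentration because the measurement is a ratio. At low concentrations, the software uses the fraction of beads carrying an active enzyme to calculate the average number of enzymes per bead. For example, 200 active beads out of 10,000 and 160 out of 8,000 both give 2%. The smaller count only raises the counting error from about 7% to about 8%, and the minimum bead count is there to keep that error reasonable. There is no need to rerun the wells with lower counts, and normalizing concentrations to bead number would introduce an error.

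For the next run, keep the same routine, mixing the beads as the kit directs just before loading and not letting them stand for long. It is useful to note the median bead count for each run alongside the control values, since that gives you a baseline for spotting a real change.

It would only be worth investigating if counts began to approach the minimum, developed a pattern, or came with image flags or worsening duplicates. A drift in dispensing order would suggest settling, a consistently low row or column would point to the washer or magnet, and low counts in particular sera would call for spinning those samples to remove fibrin or debris.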